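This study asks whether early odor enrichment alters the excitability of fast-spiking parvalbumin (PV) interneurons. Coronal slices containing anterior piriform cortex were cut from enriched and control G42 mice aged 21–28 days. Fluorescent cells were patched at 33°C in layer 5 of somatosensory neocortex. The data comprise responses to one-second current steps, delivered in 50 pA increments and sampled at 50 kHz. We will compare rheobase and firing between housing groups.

A reporter's identity comes into doubt when it is used outside the region where it was characterized, especially if labeling there is sparse or displaced. These recordings come from neocortex, where G42 is an established marker of fast-spiking PV cells. We will therefore analyze them as that type.

1. We will code the files to conceal housing group, then exclude recordings with an unstable baseline or a change in access resistance above 20%. Exclusions will be reported by group.

2. We will calculate input resistance as steady voltage change divided by current, using small hyperpolarizing steps. At a typical 65 MΩ, 50 pA gives about 3 mV, so the existing increments are suitable. An exponential fit to the onset will give the time constant.

3. We will define rheobase, the primary outcome, as the smallest current that evokes a spike. We expect several hundred picoamperes and will state the 50 pA resolution.

4. We will measure spike width halfway between threshold and peak. Sampling at 50 kHz places about 20 points across the expected 0.4 ms.

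5. We will plot firing rate against current and extract the maximum rate. Adaptation will be the last interspike interval divided by the first, measured at a fixed offset above rheobase. Maximum rates around 200 Hz and little adaptation are expected, but these will not be inclusion criteria, because enrichment could change them.

6. We will fit mixed models with housing as a fixed effect and mouse nested within cage as random effects, since cells from one animal, and animals from one cage, are not independent.

7. We will report group differences with 95% confidence intervals and apply Holm's correction to tests of secondary outcomes. Conclusions will apply to G42-labeled fast-spiking cells in this layer at these ages.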